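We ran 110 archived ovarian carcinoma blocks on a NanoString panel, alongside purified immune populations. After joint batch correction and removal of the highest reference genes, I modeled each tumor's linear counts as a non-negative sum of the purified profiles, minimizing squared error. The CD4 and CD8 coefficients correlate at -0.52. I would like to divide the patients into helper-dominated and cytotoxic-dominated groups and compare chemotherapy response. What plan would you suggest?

First find out whether the fit created those groups. Whatever instrument supplies the counts, a residual ten times larger carries a hundred times the penalty. One transcript that is huge in the carcinomas can therefore steer shared T cell signal to whichever reference matches it better, lowering the other coefficient. Your filter would miss it if its level in purified cells is moderate.

1. For every block, identify the signature gene with the highest count among those still in the model.
2. Pool these genes into one exclusion list, and apply it to all tumors and all references.
3. Minimize Σ_g (Y_g − Σ_c f_c X_gc)² again with f_c ≥ 0, where Y holds tumor counts and X holds reference counts for gene g and cell type c.
4. Recalculate the CD4–CD8 Pearson correlation, and return to step 1 while it is -0.3 or lower.

Analyze response using the refitted coefficients. A targeted panel has few markers to spare, so fall back on combined T cells if they run out or the anticorrelation remains. Record the exclusions and the first and last correlations. The cutoff is a heuristic, and crossing it does not prove accuracy, so stain spare sections for both subsets.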